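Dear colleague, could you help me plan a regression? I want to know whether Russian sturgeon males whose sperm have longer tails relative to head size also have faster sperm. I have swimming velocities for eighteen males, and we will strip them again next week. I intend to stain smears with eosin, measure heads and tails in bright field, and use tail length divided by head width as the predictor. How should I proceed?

Change the stain first, because your predictor depends on it. Eosin swells Russian sturgeon heads, inflating your denominator, and brief staining gives outlines too poor to measure. Diff-Quik also swells them, fixation notwithstanding, and shows tails faintly at best. Missed tail tips would lower your ratio further, and no regression can recover the true values.

1. Prepare next week's smears with Spermac, whose dimensions come close to those from electron microscopy. Allow 5 minutes in its fixative and 15 minutes to dry at 37 °C. Apply A, B and C for 1 minute each, washing each off with tap water, then air-dry.
2. Examine a few at 1000× before continuing, since the supporting evidence is slim. Look for slender heads and tails of around 50 µm or slightly more, including the midpiece.
3. Measure both parts on about 30 cells per male, recording acrosome-reacted cells separately.
4. Calculate each cell's ratio and average within males.
5. Record velocity from the same collection and regress it on mean ratio, with one point per male. Report the slope and its confidence interval.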